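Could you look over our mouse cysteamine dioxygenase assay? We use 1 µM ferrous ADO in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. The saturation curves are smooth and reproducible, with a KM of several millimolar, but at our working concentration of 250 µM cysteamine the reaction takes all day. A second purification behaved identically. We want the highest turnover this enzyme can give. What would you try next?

Curves like yours arise when healthy ADO works in plain aqueous buffer. There, cysteamine appears to bind the iron largely through its thiolate alone, while productive binding also involves the amine. Repurifying will not change that. Concentrated glycerol seems to shift the balance, and at 55% you can expect about seven times your present rate, or two to three times at saturating substrate. Small additions barely help.

Begin by rebuilding the buffer. Per milliliter, use 688 µL of 80% glycerol by volume, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl, with water, protein and substrate supplying the rest. Reduce the glycerol addition if your protein is stored in it. Blend thoroughly, bring to equilibrium with air at 25 °C and aerate gently throughout to offset slower oxygen transfer.

Use glycerol specifically, since this is not a general crowding benefit. Sucrose, PEG-200, serum albumin (BSA), taurine and glyceraldehyde all lower activity. Screen reductants and chelators before admitting them.

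Introduce the enzyme and then initiate with fresh cysteamine. Choose sampling times from v = kcat[E][S]/(KM + [S]), continuing to count ferrous protein only. At 250 µM, decay is nearly first order, with a half-life of 0.693/((kcat/KM)[E]). That should be a little over 20 minutes, against roughly 150 now.

Next, measure initial rates side by side in 0, 40 and 55% glycerol at 250 µM substrate, pairing each with a tube lacking enzyme, and adopt the best. This check matters because the evidence is slim, and nothing is established above 55%.

Finally, verify that hypotaurine rises too, as oxygen consumption can be uncoupled. If you use mass spectrometry, dilute the samples and match the calibrants to each glycerol level to correct for altered ionization. From then on, report the percentage and keep it equal across any kinetics or spectra you compare.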